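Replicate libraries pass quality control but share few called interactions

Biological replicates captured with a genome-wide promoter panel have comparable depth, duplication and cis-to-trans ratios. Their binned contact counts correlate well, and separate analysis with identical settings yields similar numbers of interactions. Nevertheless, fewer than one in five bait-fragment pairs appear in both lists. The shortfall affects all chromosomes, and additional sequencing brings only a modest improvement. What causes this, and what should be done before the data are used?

The likeliest cause is sampling noise combined with exact fragment matching. Most bait-fragment pairs have few reads, so a real contact can peak several fragments away in the other replicate, or miss the calling threshold. Binning averages out this noise, although binned correlations are also inflated by the shared decay of contacts with distance. Overlap this low is common between good libraries. It also depends on the caller, and higher agreement need not mean better loops.

1. Check first whether calls recur nearby. Measure each call's distance to the nearest call for the same bait in the other replicate, and choose a matching tolerance from that distribution, starting at 20 kb. The gain varies between labs and callers, so check that unmatched calls sit on shared peaks in overlaid, smoothed bait profiles. Report both exact and tolerant agreement, stating the denominator. A 20 kb match cannot pinpoint an enhancer. If counts are too sparse, call again in roughly 5 kb bins for a four-cutter, or merge adjacent fragments for a six-cutter.

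2. Test for threshold effects. Take the calls from each replicate and examine their counts in the other, against uncalled pairs at matched distances. Clear enrichment indicates shared signal. Then split one library's deduplicated pairs randomly in half, call each half, and compare their overlap with that between replicates downsampled to the same depth. Similar overlap points to sampling.

3. Check library complexity. If unique, valid, on-target pairs are levelling off with added reads, further sequencing will mostly yield duplicates. Additional independent libraries, with more input and fewer PCR cycles, will help more.

4. Consider a real difference between samples if split halves agree much better than replicates. Review cell state, fixation, digestion and capture batch, and add a third replicate to identify the outlier.

If the signal is shared, analyse the replicates jointly, for example in CHiCAGO at a score of at least 5, and retain the counts for each replicate. With a local-maximum caller such as ChiCMaxima, keep calls supported within the tolerance in every replicate. Avoid using the strict intersection as the main list, because it discards many real contacts and favours the strongest. Confirm that the final calls are enriched for enhancer marks or CTCF relative to distance-matched controls.

Compare conditions by testing counts over the union of calls, using Chicdiff or DESeq2. Any single contact central to a conclusion should have support in each replicate and ideally confirmation by targeted Capture-C or 4C.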